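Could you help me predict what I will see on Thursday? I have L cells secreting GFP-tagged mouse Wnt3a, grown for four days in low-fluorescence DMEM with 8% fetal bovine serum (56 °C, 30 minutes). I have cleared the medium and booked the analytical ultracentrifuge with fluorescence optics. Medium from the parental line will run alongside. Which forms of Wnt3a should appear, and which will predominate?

Expect mostly high-molecular-weight Wnt3a, with a weak afamin complex near 7.0 S and negligible monomer. Serum supplies the carrier afamin, so a dominant complex might seem likely, but your 56 °C treatment impairs its formation. Even with intact afamin, large assemblies account for about half the signal.

Look for a probable trimer near 9.6 S and larger species beyond it. A 4.2 S peak shared with parental medium is albumin-associated background.

The size of the heating effect needs measuring for your lot. Condition three cultures with unheated serum, heated serum from that lot, and heated serum plus purified afamin. Spin the media at 42,000 rpm and 20 °C without detergent or concentration. Fit c(s), correct to s20,w using measured viscosity and density, and compare fractional areas. The 7 S share should be greater in the unheated and supplemented media.

The large assemblies appear to remain active and can be dissociated by Wnt-binding proteins, so check reporter activity per background-subtracted GFP fluorescence before rejecting Thursday's batch.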